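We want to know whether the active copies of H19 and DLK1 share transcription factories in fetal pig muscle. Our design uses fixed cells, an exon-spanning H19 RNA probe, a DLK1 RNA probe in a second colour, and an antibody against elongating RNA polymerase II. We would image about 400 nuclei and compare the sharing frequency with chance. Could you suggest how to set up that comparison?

Most people would count RNA spot pairs touching one polymerase focus and compare that count with randomized positions. Here, that would not measure gene contacts. DLK1 RNA stays at its locus in this tissue, but about three quarters of single H19 spots lie away from both H19 loci, sometimes by over 2 µm. You could miss real pairs and count false ones, and no randomization repairs that.

Establish a valid tag first. Try an intron-only H19 probe in sequential RNA–DNA FISH on 50–100 nuclei, with DLK1 as the reference and an RNase-treated control. Measure in three dimensions from each RNA spot's centre to the nearest allele of its own gene. A 1 µm cutoff is workable for this check. Accept the new probe only if its spots are RNase-sensitive and adjoin an allele about as often as DLK1 spots do.

If it passes, score factory sharing between the tagged DNA signals and build your chance comparison from those coordinates. Otherwise, describe only the proximity of the RNA signals, and make no claim about shared factories.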